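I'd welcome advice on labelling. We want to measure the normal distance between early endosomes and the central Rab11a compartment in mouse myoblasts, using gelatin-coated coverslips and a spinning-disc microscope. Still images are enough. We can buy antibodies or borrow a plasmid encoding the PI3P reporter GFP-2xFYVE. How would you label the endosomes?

The plasmid would have living cells make something that binds their own equipment, and such tracers can remodel what they mark. In yeast, a tagged prion fragment can erase a mutation's effect on aggregate size, even at native expression.

Your reporter would compete for the PI3P needed to supply the central compartment, so you could lose the landmark you're measuring from. In Balb 3T3 cells it acts like a Vps34 inhibitor and scatters Rab11a. Neither normal transferrin release nor dim expression rules this out, and I'd suspect the same in myoblasts.

Fix probe-free cells, stain EEA1, Rab11a and γ-tubulin, and collect full stacks. If you later need the reporter, first test whether it preserves the cluster, against untransfected neighbours and its non-binding double C215S mutant.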